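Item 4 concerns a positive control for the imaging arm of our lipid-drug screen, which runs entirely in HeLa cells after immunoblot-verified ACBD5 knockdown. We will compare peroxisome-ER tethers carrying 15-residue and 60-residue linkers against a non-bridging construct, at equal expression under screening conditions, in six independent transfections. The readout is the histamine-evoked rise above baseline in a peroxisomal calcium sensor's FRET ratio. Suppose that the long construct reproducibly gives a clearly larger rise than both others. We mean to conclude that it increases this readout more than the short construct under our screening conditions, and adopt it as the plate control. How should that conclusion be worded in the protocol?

Comparing a synthetic tether with a non-bridging construct works when the constructs are equally expressed, the cellular background is shared, and the effect survives independent transfections. This design supplies all three. A plate control must also perform in the system being screened. ACBD5 knockdown removes much of a native peroxisome-ER tether and could change the ranking of linkers relative to unperturbed cells, but the entire screen uses that verified knockdown, so no extrapolation is involved.

The sensor deserves a closer look. A FRET ratio reports calcium proportionally only over part of its range. If the short tether raised resting calcium, it could leave less headroom and give a smaller rise despite substantial transfer. The constructs might also differ in their effects on ER stores or the cytosolic histamine response. Either possibility would undermine a claim that the long linker transfers calcium more efficiently at contacts. The authors, however, claim only a larger rise in the measured ratio, which would remain true under both explanations.

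Similarly, residue count does not establish membrane spacing, and equal expression does not guarantee equal contact area. Those measurements would be needed to argue for an optimal gap. They have no bearing on whether this construct reliably moves the screening readout. Nor must a control for the imaging response share a mechanism with the drugs. Reproducible separation from both comparators across six transfections supports the intended use.

I am confident the conclusion is sound as scoped. Adopt the construct and write: "In ACBD5-knockdown HeLa cells under screening conditions and at equal expression, the 60-residue-linker tether produced a larger histamine-evoked rise above baseline in peroxisomal sensor FRET ratio than the 15-residue-linker tether and the non-bridging construct across six independent transfections. It therefore serves as the positive plate control for this readout."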